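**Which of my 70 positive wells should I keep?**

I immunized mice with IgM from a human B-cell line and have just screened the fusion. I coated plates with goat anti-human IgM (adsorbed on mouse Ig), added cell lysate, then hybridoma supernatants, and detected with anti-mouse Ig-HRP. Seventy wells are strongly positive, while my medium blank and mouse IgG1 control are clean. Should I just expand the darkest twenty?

**Best answer**

Rescreen first, because those wells may simply secrete IgM. Your goat serum can bind mouse IgM despite adsorption, probably because adsorbents are mostly IgG. The conjugate then detects that IgM whatever its specificity, and neither of your controls would show it.

Run parallel plates with protein G-HRP, which ignores IgM. Coat them with F(ab')2 anti-human IgM, since protein G binds intact goat IgG. Expand wells that need lysate and react with both detectors. Isotype the rest before discarding any, as protein G can miss weak IgG. Antisera vary, so test yours with irrelevant mouse IgM.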